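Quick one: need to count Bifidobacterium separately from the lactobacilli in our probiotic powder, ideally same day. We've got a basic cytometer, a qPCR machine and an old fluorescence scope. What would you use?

I'd use qPCR, with one published assay for Bifidobacterium and another covering the lactobacilli on your label. Check species coverage, since Lactobacillus has been split into many genera.

Rehydrate 1 g in 99 ml of buffered peptone water, mix thoroughly and extract triplicate aliquots with bead beating, as both groups resist lysis. Run two DNA dilutions to catch inhibition, against standards made from counted cells extracted the same way. If you use DNA standards for a 16S target, correct for gene copy number. With primers and standards in hand, allow four to five hours.

Plain qPCR counts dead cells too. For an estimate of intact cells, add PMA at about 25 to 50 µM before extraction, leave for ten minutes in the dark, then expose to bright blue light for fifteen. Include a heat-killed control.

Your cytometer can cross-check the combined count using SYTO 9, propidium iodide and counting beads, provided it resolves bacteria, but those stains won't separate the groups. FISH on your scope can, though it needs lysozyme optimization. If this is for a CFU label claim, you'll need plates: TOS-mupirocin for bifidobacteria and MRS with clindamycin and ciprofloxacin for L. acidophilus, or another medium suited to your lactobacilli, anaerobically for about 72 hours.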